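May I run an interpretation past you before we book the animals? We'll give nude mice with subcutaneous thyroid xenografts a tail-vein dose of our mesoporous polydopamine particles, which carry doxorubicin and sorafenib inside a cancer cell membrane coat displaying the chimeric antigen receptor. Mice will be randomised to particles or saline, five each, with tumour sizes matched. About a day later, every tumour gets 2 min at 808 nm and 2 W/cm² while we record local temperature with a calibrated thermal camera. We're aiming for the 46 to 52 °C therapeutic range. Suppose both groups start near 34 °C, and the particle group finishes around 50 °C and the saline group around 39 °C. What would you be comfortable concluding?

Let's start with a rough energy budget. We deliver 2 W/cm² for 120 seconds, or 240 J/cm², so a tumour presenting 0.5 cm² receives about 120 J. If it weighs a quarter of a gram, it needs roughly 1 J per degree. Saline tumours rise 5 °C and particle tumours 16 °C, so we need about 11 J extra, perhaps twice that with losses. That means absorbing another 10 to 20% of the light.

Could too little material remain after a day? We would need very roughly tens of micrograms of polydopamine per gram of tumour. That is plausible if a few percent of a dose of several hundred micrograms lodges there, and polydopamine won't bleach appreciably in two minutes. Neither drug absorbs meaningfully at 808 nm.

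Could the drugs instead reduce blood flow, so that the tumour simply cools less well? Perfusion typically removes heat over several minutes or longer, while conduction carries it about 4 mm during our exposure. Even stopping the flow would probably add only a degree or two to the saline rise, well short of tripling it.

We should also ask what the camera sees. It reads the skin surface, and light weakens with depth, so the tumour base could be several degrees cooler. That matters for claiming that the whole tumour exceeded 46 °C, but it cannot create an 11 °C gap between size-matched groups.

We can therefore comfortably conclude that the injected particles produce substantial photothermal heating at the tumour a day later, bringing its surface into the 46 to 52 °C range, while the laser alone stays well below it. The design answers that question, so we can book the animals. Showing that the receptor improves targeting, or that treatment controls growth, would take a receptor-free particle comparison and tumour follow-up, respectively.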